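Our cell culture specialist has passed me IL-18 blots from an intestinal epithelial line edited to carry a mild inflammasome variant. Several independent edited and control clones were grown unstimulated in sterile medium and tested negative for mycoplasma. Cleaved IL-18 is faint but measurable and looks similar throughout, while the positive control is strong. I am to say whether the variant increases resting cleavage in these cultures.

A direct mutant-versus-control comparison can miss a mild effect when samples come from colonized intestine, because commensals raise IL-18 in both genotypes. These cells grew in sterile medium, however, so there is no microbial background to remove, and the direct comparison stands. I will normalize the cleaved band to loading, treat independent clones as replicates, and report the difference with its confidence interval. If it is near zero, I will conclude that there is no detectable increase in these resting cultures, without extending that to an intact gut.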